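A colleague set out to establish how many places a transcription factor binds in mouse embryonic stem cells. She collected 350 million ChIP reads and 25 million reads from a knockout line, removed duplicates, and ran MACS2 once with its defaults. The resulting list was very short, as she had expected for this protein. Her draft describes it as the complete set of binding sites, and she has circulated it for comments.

Scaling a deep ChIP library down inside MACS2 is not the same as sampling fewer reads from it. At a fourteenfold excess over the control, the full library may reveal only around half the peaks that subsets would, so the claim of completeness is premature.

She should return to the alignment that still contains duplicates and draw five differently seeded samples at a fraction of 0.08, about 28 million reads each. Each should be called against the knockout at q = 0.05. Support for this approach is limited, and her original run is the comparison that shows whether it matters here. If that run has fewer peaks, it should not define the final set.

To justify a short list, she should also call the samples with `-p 0.001 --scale-to large --nomodel --extsize L`, taking fragment length L from cross-correlation. Peaks that consistently pass pairwise irreproducible discovery rate analysis at 0.01 ought to match the default subset calls. A mismatch calls for other sampling depths. Even a match can omit weak sites, and the list still needs biological replication.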